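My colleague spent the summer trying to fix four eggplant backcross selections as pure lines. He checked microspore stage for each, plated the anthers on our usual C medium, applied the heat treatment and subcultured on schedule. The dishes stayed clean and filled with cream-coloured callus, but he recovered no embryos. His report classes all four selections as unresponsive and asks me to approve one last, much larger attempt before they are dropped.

Most people would try that larger batch first, but it would probably just produce more callus. His work shows that these selections fail on one medium. With staging already verified, the induction medium is the next thing to change, because it can decide whether embryos form at all.

I would approve a small comparison instead. For each selection, he should put three replicates of 15 anthers on C medium and three on an auxin-free medium of half-strength MS with vitamins (2.2 g/L), 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Both sets get eight days in darkness at 35 °C, then 25 °C with a 16-hour day.

He should start looking in the first week and tally embryos and callus separately, ignoring somatic growth from the filament. Direct embryos can be evident within a month. The recipe has been tested only in a narrow range of material, so success is uncertain, but no selection should be dropped before trying it. Any regenerants will need ploidy and marker checks.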